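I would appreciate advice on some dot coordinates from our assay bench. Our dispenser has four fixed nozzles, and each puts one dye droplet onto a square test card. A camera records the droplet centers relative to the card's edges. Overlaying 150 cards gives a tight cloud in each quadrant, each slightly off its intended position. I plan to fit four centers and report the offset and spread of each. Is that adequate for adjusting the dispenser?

Each coordinate arises from a nozzle's position, plus card placement error, droplet scatter and a little camera noise. Four nozzles therefore give four sources, and your fit is appropriate.

A preset count misleads when the sources are unknown, as when people reproduce dots from memory and an analyst assumes one attractor per quadrant. That question calls for chaining reproductions and estimating the full density. Your count is set by hardware, and the positions are recorded directly.

1. Convert the coordinates to millimeters, and assign each droplet to its nozzle by quadrant.
2. Inspect any card with missing or extra spots for misfires or splashes.
3. Calculate each nozzle's mean position and covariance.
4. Subtract the intended position to obtain its offset. On each axis, the standard error is the standard deviation divided by the square root of the number of cards.
5. Plot the offsets in run order to check for drift.

A common offset suggests adjusting the head or card holder, while an isolated one points to that nozzle. Confirm the adjustment on fresh cards.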